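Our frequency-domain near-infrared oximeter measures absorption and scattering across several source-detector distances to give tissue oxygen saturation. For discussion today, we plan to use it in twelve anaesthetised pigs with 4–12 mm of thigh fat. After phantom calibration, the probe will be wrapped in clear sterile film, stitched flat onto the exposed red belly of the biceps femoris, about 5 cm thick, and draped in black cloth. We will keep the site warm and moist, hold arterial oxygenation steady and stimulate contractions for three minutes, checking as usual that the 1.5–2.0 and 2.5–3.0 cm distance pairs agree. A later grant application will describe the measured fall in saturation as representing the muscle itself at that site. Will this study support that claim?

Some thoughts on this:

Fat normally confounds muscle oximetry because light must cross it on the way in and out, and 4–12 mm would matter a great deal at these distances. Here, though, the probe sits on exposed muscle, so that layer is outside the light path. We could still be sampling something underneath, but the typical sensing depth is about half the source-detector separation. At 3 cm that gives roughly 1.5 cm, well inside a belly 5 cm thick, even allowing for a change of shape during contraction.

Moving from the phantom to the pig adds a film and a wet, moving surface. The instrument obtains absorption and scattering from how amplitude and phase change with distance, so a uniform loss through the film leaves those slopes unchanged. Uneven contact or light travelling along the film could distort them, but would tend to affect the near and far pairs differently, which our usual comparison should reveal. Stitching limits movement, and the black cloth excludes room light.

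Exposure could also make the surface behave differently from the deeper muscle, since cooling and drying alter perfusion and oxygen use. Our plan limits both by keeping the site warm and moist, and oxygen from the air penetrates only a tiny part of the sampled depth. Would agreement between the pairs add much here? Their light passes through largely the same tissue, so a superficial layer could influence both alike. Agreement will tell us that the choice of distance matters little, while direct placement is what tells us which tissue we are measuring.

With arterial oxygenation held steady, a fall during stimulation should reflect local oxygen use rising relative to delivery. Haemoglobin and myoglobin have almost the same near-infrared spectra, so we cannot separate their contributions. Both are inside the muscle, however, and our claim does not require separating them.

We should go ahead with the study as designed. Because the probe rests on a thick, exposed belly with no skin or subcutaneous fat in between, we can confidently describe the measured fall as a change in that muscle's tissue oxygen saturation at the probe site.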